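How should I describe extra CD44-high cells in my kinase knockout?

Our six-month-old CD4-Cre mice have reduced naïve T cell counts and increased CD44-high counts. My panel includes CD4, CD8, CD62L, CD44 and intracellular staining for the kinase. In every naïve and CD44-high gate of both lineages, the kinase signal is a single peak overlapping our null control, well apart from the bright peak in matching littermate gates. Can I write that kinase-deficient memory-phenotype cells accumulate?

Counts like these arise when mutant cells change their differentiation, when they proliferate to fill a depleted compartment, or when rare undeleted cells fill it in their place. The last route is a concern whenever deletion puts T cells at a disadvantage, because the resulting CD44-high population can be mostly normal cells inside a knockout mouse.

Your kinase stain settles that point. Undeleted cells would form a positive peak within the CD44-high gates. You have looked at single cells in those very gates, in both lineages and at the relevant age, with well-separated controls, and they lack the protein.

So yes, write that sentence. Show absolute numbers for naïve, CD62L−CD44+ and CD62L+CD44+ cells, treat each mouse as a replicate, and put the kinase histograms beside the counts. No correction to the mutant numbers is needed.

Keep the term "memory-phenotype", since these markers do not establish antigen experience or distinguish altered differentiation from homeostatic expansion. To ask about true memory later, delete the kinase inducibly after a primary response.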